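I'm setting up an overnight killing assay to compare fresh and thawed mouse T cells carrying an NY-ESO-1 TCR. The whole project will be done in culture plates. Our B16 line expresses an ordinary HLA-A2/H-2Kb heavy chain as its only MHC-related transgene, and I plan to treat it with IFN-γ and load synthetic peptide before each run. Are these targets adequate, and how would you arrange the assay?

Yes, they are. The recognition failure with this hybrid on B16 arises when NY-ESO-1 peptide is tethered in a single-chain trimer with mouse β2m and either Y84A or a disulfide trap. You are adding free peptide to an untethered heavy chain, a format that supports specific killing without a human β2m gene or H74L.

1. Pretreat all the targets with IFN-γ and confirm surface HLA-A2.

2. Pulse with 10 µM NY-ESO-1 peptide, choosing the C9A variant to avoid unwanted disulfides, and wash away the excess.

3. Add two T cells per target, matching the fresh and thawed preparations for viable, receptor-positive cells.

4. Include targets alone, targets with an irrelevant peptide and wells with untransduced T cells.

5. For each preparation, calculate the fraction specifically killed as one minus the ratio of surviving NY-ESO-1-pulsed targets to surviving irrelevant-peptide targets.

Pulsing bypasses natural antigen processing, but your question concerns how well the T cells function after thawing. Run the comparison with your current B16 line.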